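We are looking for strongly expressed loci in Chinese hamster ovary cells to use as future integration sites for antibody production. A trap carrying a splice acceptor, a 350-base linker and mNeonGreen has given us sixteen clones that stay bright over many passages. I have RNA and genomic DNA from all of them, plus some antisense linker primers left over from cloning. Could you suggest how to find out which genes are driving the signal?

Use 5' RACE, but buy new primers. A linker that long may hide a cryptic acceptor near the reporter. If the cells use it, your existing primer sites disappear from the RNA even though the clones remain bright. The mNeonGreen coding region is the part that a productive transcript cannot lose.

Counting from its start codon, begin cDNA synthesis with an antisense primer at 200–300. Amplify with an outer primer at 120–180, followed by an inner one at 50–100. Send all products for sequencing, including any that seem too small to contain the linker, because those may be the informative ones.

Align each result to the vector, starting at mNeonGreen and extending toward the 5' end. Cut where the alignment stops, and map the remaining sequence to the hamster genome. A true splice should join a host donor to a position following a vector AG. Use your genomic DNA to confirm a correctly oriented insertion downstream of that exon.

This precaution is extrapolated from an insect construct, so your vector may splice as intended. These primers will reveal either outcome.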